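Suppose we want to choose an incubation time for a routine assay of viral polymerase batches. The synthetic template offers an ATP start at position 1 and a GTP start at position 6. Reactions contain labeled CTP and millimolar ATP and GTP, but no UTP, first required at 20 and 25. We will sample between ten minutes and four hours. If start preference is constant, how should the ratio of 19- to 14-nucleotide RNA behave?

Predicting a constant ratio assumes that each band holds one species. Yet a gel reports only mobility, and molecules whose differences offset each other travel together. A one-stranded DNA quadruplex can be slowed by its loops until it runs with multistranded forms, so that reading position alone overcounts strands.

In this case, a later finish offsets a later beginning. RNA initiated at 6 can get past the stop at 20 and halt at 25, reaching the same 19 nucleotides as upstream RNA. Long incubations give more opportunity for this, so the ratio may climb and falsely suggest a drift toward the upstream start. The rate cannot be predicted, and even a flat ratio would not exclude leakage.

At any time point, the longer band sets only an upper limit until its 5′ end is identified. Run a parallel time course labeled solely with γ-32P GTP, with an inactive-enzyme control and no phosphatase. Any polymerase-dependent label at 19 nucleotides marks read-through. Purer nucleotides or shorter incubations should lessen it. Choose an early time with adequate signal, and subtract the read-through measured at that time.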